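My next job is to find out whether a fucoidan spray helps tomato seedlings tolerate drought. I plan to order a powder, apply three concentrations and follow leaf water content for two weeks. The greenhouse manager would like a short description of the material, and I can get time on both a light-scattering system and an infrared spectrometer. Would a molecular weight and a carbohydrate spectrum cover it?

They wouldn't, because I intend to credit any effect to fucoidan. An ApexBio product sold under that name passes both checks while having no detectable fucose, hardly any sulfur and no detectable sugar except mannitol. The frequency of that failure elsewhere is unsettled, so my bottle has to earn its label.

I'll use the spectrometer first, looking at the dry powder for sulfate around 1210–1260 cm⁻¹. Without that band, the bottle stays out of the greenhouse. With it, I still need composition, since a sulfate-bearing product can be mostly glucose.

I'll heat 10 mg in 2 M trifluoroacetic acid for 2 hours at 120 °C, dry it, take it up in water and separate the sugars by HPAEC-PAD, with mannitol among my standards. Combustion analysis will give me carbon and sulfur. Treating residues as six-carbon units and all sulfur as bound sulfate, I get sulfates per sugar from 2.25 × (%S/%C). Good Undaria material approaches one, with around 40% fucose.

I'll spray only if fucose is a major sugar and sulfate is plentiful. Otherwise I'll reorder.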